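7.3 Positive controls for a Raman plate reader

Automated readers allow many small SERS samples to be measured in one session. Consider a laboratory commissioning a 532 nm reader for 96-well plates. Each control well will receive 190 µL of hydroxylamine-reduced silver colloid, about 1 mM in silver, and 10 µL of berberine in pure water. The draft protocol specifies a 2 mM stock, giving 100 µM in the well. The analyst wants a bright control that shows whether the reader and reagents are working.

A quick run of this protocol would make a sound reader or colloid look insensitive. In salt-free wells, the amount of berberine determines the aggregates that provide the enhancement. Wells at 10-100 µM are several times dimmer than those near 1 µM, while 0.1 µM gives no detectable spectrum. Working at 532 nm does not alter this pattern.

Replace the stock with 20 µM berberine, keeping the volumes unchanged. Dose each well just before it is read, so that mixture age does not vary across the plate.

The optimum is approximate and may move with the colloid recipe. During commissioning, therefore, run wells at 0.1, 0.5, 1, 5, 10 and 100 µM. Integrate the Raman band at 1242-1308 cm⁻¹ and record extinction spectra of equally aged wells. Favour the dose with the most intense extinction band near 700 nm, provided the Raman areas agree. Simply detecting that band is insufficient, as it is still present at 10 µM. Calculated surface coverage is no substitute, because particle numbers are too uncertain to place so narrow a maximum.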